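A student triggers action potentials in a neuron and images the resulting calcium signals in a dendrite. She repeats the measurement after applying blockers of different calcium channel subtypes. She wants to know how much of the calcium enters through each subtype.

**Why can the standard estimate, 1 − drug/control, mislead?** Blockers can reshape the spike, changing influx through unblocked channels.

**Which way does the error run?** It runs either way. In mouse layer-5 proximal apical dendrites, ML218 plus NNC 55-0396 shrinks spikes, probably inflating the T-type share. N-type block widens them through lost BK potassium current, raising calcium.

**What should she check?** Reports conflict and preparations differ, so she should measure her imaging site's spike under every drug. Shrinkage leaves the share unresolved. Early widening or increased calcium calls for retesting with BK already blocked.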